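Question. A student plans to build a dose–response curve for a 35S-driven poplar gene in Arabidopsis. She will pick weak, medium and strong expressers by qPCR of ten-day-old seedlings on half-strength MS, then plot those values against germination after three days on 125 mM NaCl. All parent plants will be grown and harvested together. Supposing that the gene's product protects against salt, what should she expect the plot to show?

Model answer. Maternal environment can distort germination, but the parents here share theirs.

The two axes, however, describe plants in different states. A dose measured in one state predicts a response in another only if the dose carries over, and stress can change both the production and the survival of an RNA.

She should see a rising curve if the differences between lines persist on salt and protection isn't already saturated. But a 35S transcript that is plentiful on normal medium can largely disappear under salt. If all three lines fall to ineffective levels, the plot could be flat, and she would wrongly conclude that dose is irrelevant. If they fall unequally, their order could be scrambled. The evidence is too thin to say which outcome is likeliest.

She needs expression during the assay on her horizontal axis. She should sow all candidate lines and wild type with and without 125 mM NaCl, and harvest at least three independent pools of each at 48–72 hours. After normalising to references that salt leaves unchanged, she should compare the two media to see how much transcript each line keeps. She should then choose her weak, medium and strong lines from the salt values, and plot germination against those.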